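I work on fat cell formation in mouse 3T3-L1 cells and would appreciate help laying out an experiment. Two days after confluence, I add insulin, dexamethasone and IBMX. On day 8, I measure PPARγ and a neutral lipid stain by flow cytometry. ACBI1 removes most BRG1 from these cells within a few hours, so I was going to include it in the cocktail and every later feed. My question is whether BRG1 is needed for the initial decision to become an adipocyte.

The most valuable change is to remove BRG1 before the cells see the cocktail. Hormone responses begin quickly, while your compound needs hours, and chromatin opened by BRG1 may stay open after the protein goes. Simultaneous addition could therefore miss an early requirement even with eight days of dosing.

1. Call cocktail addition day 0. On day −1, put ACBI1 or matched DMSO into the growth medium, using the dose you have already validated.
2. On day 0, blot parallel wells to confirm BRG1 loss. Check viability, cell number and the preadipocyte marker Pref-1, so you know whether pretreatment has disturbed the starting population.
3. Induce with compound present and renew it daily through day 8, handling vehicle wells identically. This is your primary comparison.
4. Find how early depletion must begin by starting additional wells on days 0, 1, 2 and 3. Treat all of them until harvest.
5. Find how long it must last by starting another set on day −1 and washing out on days 0, 1, 2 and 3. Blot the following day to see whether BRG1 has recovered.
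6. On day 8, gate PPARγ and lipid together, and measure Pparg and Fabp4 transcripts. A single marker can conceal a subpopulation, and transcripts may respond to a different exposure than cell identity does.
7. Select the briefest treatment that matches continuous dosing for the outcome you care about. If late starts also reduce lipid, BRG1 may have a further role in maturation.

If plates are scarce, retain vehicle, continuous dosing, the day 0 start, and washouts on days 0 and 3.

This schedule is borrowed from human neural induction, so let steps 4 and 5 set the timing for your cells. ACBI1 also removes SMARCA2 and PBRM1. Before crediting BRG1, confirm with Smarca4 knockdown begun about 72 hours before the cocktail.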